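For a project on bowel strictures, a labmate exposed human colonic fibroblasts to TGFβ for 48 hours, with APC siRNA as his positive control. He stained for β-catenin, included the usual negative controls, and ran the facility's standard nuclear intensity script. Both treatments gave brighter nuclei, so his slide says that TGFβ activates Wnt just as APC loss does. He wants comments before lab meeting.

The resemblance does not establish his claim, because TGFβ can brighten the entire fibroblast without engaging Wnt transcription. He should measure the cytoplasm too and calculate each cell's nuclear mean divided by its cytoplasmic mean, after removing secondary-only background from both. Compared with matched controls, expect APC knockdown to push that ratio up, while mere accumulation leaves it unchanged or a little lower. Only a rise would support his slide. Since experience across labs is mixed, he should also test the conclusion with AXIN2 or a TOP/FOP reporter.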